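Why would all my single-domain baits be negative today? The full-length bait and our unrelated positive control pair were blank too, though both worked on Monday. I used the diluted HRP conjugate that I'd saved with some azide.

The azide is almost certainly the culprit, because it inhibits HRP. Inactive conjugate would blank every well, including the unrelated control pair, so today's plate tells you nothing about your single domains. Repeat with a fresh dilution from the stock, using azide-free diluent and wash buffer.

Before using more bait, add a few microlitres of the saved and fresh dilutions to separate 100 µL portions of substrate. If only the fresh one develops strongly within a few minutes, you have your answer. If neither does, try new substrate, then new conjugate stock. If both develop equally, check the other shared steps, especially the plate type, bait capture and any buffer made since Monday.

If today's plate is still wet and hasn't had acid stop solution, you can try washing it and adding fresh conjugate. Weak binders may have washed away, so negatives would still need repeating.

In future, dilute the conjugate on the day, since it loses activity when dilute even without azide, or store it in a commercial HRP stabiliser.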